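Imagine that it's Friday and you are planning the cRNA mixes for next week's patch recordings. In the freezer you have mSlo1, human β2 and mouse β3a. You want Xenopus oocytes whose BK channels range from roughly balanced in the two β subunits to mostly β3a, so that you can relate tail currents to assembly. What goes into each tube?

You might start with equal parts, but those currents would look much like β2 alone. Although β3a populates channels well by itself, coinjected β2 has about a sixfold edge per unit of cRNA. So match β2 to α by weight, and add 4, 8, 12 or 24 times as much β3a, keeping stocks and oocyte batch constant.

The tube labels still overstate β3a. The effective β2 fraction is sQ2/(sQ2 + Q3), for injected β2 and β3a amounts Q2 and Q3. Reserve rig time for trypsin removal of inactivation, and fit one advantage, s, across all four time courses.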